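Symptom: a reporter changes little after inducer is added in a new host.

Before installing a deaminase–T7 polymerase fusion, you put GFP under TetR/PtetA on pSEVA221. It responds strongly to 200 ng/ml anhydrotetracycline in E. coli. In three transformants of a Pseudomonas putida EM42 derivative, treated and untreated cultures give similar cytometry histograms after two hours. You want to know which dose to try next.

Likely cause: both cultures are already expressing GFP. This cassette can lose nearly all repression in P. putida, even on a low-copy vector. Expect an induction ratio around one, with no useful dose response for extra inducer to reveal.

Check: repeat the run with empty-vector cells, since using untreated cells as the negative hides constitutive expression. Sample both species at zero, one and two hours, with no inducer and the full dose. Using each host's medians, compute (induced − empty)/(uninduced − empty).

If the peaks overlap well above the empty vector, the cassette is always on. If both match the empty vector, investigate missing expression. Only separated peaks justify a titration.

Remedy: for timed mutagenesis, swap or retune the regulator. For continuous evolution you can keep it, assuming that mutations begin at transformation.

Limits: the cause is unknown, and the failure has no known independent confirmation. Labs get differing results, and some cassettes also called TetR/PtetA do respond in P. putida, so judge your own cassette and backbone by this check.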